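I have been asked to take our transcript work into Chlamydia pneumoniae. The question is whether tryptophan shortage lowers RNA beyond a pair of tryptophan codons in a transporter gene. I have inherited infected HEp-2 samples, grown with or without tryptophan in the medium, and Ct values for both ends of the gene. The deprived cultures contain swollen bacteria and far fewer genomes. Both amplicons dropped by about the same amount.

Ordinarily I would take the swollen forms and stalled replication as proof of starvation and call this negative, but neither shows that conditions could produce polarity. In C. trachomatis L2, withdrawal can cause persistence and roughly 100-fold trpRBA induction without the downstream ytgCR loss that harsher treatments cause. That evidence is narrow, so I need to compare treatments in my species.

I'll set up replete medium, tryptophan-free medium with vehicle, and tryptophan-free medium with indolmycin to block tRNA charging. I'll start at 120 µM and pilot the timing for this slower organism. Interferon-gamma, titrated from 0.5 ng/mL, will provide confirmation.

My readout is 2^(Ct5′ − Ct3′) relative to fed cells, with primers at 95–105% efficiency and a tryptophan-free gene for specificity.

Above all, I need a transcript that demonstrably loses its downstream signal in these samples. I'll try ytgD:ytgA against controls, checking that it responds in this species. If neither it nor my target shifts, the question stays open. The inherited samples show only that medium withdrawal produced no detectable polarity.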